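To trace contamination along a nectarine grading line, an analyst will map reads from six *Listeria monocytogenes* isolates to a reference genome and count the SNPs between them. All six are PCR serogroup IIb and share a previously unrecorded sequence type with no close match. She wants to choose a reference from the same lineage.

Choosing lineage I by default risks a distant reference, poorer mapping and misleading SNP counts. The IIb call reflects ORF2819. That marker occurs in lineage I and in some lineage III strains, so it cannot separate them. Rarity cannot exclude III either, because it can be common in fruit packinghouses, and an unrecorded type supplies no known ancestry. Lineage must therefore come from the sequences. Build a neighbor-joining tree from core-genome MLST allele differences, including known members of all four lineages, then choose a reference from the lineage the isolates clearly join.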